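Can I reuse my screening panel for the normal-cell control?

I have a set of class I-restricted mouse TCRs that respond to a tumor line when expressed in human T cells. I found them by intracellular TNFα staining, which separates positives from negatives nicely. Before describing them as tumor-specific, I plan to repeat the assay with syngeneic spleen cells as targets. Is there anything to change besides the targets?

Yes, add CD107a and treat it as your main marker. With your current panel, a self-reactive TCR could look clean. Spleen cells can provoke obvious degranulation with hardly any TNFα, probably because they offer too little antigen for a full cytokine response. Good separation on tumor tells you little about sensitivity at that low end.

Use effectors that coexpress mouse CD8αβ, and label fresh and cultured splenocytes with a dye so you can exclude them. Include tumor, medium and several irrelevant TCRs. Have fluorescent anti-human CD107a present from the moment you mix the cells, add monensin and brefeldin A an hour later, and harvest four hours after that.

Score each marker separately:

Cutoff = max(same TCR in medium, irrelevant TCRs on matched targets) + 3 × SD of the negative controls.

Repeatedly exceeding this conventional cutoff with CD107a is enough to flag a TCR, as is exceeding it with TNFα. Verify marginal calls by class I blockade.

Support for the sensitivity difference is only qualitative, so check it with a peptide dilution series and matching TCR. Even a double negative leaves other tissues untested.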